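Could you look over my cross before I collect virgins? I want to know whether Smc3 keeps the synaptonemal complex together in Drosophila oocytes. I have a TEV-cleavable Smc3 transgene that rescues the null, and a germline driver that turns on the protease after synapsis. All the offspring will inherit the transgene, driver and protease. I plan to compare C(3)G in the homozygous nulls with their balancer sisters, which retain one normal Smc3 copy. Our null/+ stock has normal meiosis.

Change the cross so that it yields females in which no Smc3 is cut. Your balancer sisters will load cleavable cohesin and then lose it, whereas null/+ flies build with protein that stays intact. Using those sisters as the baseline could conceal roughly half the effect.

1. Keep the protease transgene heterozygous in the parent. Rescued nulls that inherit it are the experimental group, and those that do not are the negative control.
2. Score induced balancer sisters as a partial-loss group, with their own protease-free control. This check matters because results vary among labs, and Smc3 may behave differently.
3. Express TEV in wild-type flies to test toxicity, and examine uninduced null/+ flies for dosage. Both should match the negative control.
4. Verify normal assembly, then stage chambers by equatorial size in about 30 ovarioles per genotype. Note when C(3)G turns nucleoplasmic, leaving only chromatin dots.
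5. Compare each induced group with its uninduced partner by Mann-Whitney test.
6. Repeat with another cleavage position and deGradFP. A heterozygous defect that recurs after degradation makes poisonous fragments unlikely.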